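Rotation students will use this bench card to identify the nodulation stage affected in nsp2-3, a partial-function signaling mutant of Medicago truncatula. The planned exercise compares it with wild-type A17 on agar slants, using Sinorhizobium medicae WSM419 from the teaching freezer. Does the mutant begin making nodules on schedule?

1. Inoculate separate sets of both genotypes with WSM419 and with S. meliloti 1021. The mutant starts late with 1021 but shows no visible early lag with WSM419, so either alone misleads.
2. Stage roots microscopically on days 4 and 10, comparing genotypes within each strain. A17 timing looks identical with both and cannot warn you.
3. Look again on day 18, because delayed nodules emerge with 1021 and defects remain with WSM419.
4. Report each strain's result separately, since the answer depends on the partner.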